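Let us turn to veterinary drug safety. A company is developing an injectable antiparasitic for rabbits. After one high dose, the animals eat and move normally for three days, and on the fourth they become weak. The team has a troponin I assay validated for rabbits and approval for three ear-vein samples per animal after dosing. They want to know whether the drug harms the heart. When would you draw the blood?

Many of you will pick the drug's peak and the first day of weakness. But heart cells may need hours to begin leaking, and they may stop before the animal looks ill. In mice, troponin can be high during apparent health and normal during sickness, with the damage still there.

So spend your samples on the quiet days. Draw at about 24 hours and again at about 48, and treat vehicle controls exactly alike. Ordinarily I would put the third draw at 6–8 hours. Rabbits give you a reason to consider 72 instead, because their troponin can peak at two days or keep climbing through three, sometimes peaking as they become moribund.

How firm are those times? The evidence is limited, and even labs using the same mouse model disagree on how long the rise lasts. Check with a small time course before committing that third draw.

And please do not assume the pathologist will save you. Rabbit hearts can show necrosis by 72 hours, but a clean slide cannot cancel raised troponin. Keep some tissue in glutaraldehyde for electron microscopy.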